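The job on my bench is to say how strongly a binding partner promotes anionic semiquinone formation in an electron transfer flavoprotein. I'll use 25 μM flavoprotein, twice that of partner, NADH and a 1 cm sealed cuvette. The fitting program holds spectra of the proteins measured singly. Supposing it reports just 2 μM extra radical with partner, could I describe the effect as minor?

That would be a small difference extracted with an ingredient I never let the data challenge. Whatever such an ingredient gets wrong is charged to the fitted quantities. I remember this from plastics taking up pollutants: insist on one exponential starting at zero, and the early rush of uptake reappears as an excessive rate constant, under a respectable-looking curve.

My unchallenged ingredient is the radical's absorbance on its own. If that is too generous for the complex, my error runs downward. At a semiquinone-minus-oxidized coefficient of 6 mM⁻¹ cm⁻¹, just 0.04 of missing absorbance hides nearly 7 μM. I could be calling a substantial effect trivial.

I couldn't say "minor", then. Partner binding can take away semiquinone absorbance at the same time as it boosts production, and the size must be measured for each pair. First I'll bring the 377 nm peak to its maximum with dithionite, anaerobically, add partner alone, and look for a shortfall against the dilution-corrected summed spectra. Then I'll freeze endpoints with and without partner, count their radicals by electron paramagnetic resonance against standards, and quote that difference.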